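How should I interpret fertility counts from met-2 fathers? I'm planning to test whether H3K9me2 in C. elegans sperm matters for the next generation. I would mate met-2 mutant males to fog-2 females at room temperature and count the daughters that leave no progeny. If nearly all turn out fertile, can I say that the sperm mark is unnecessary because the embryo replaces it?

Put a positive control for paternally caused sterility beside your cross before interpreting it. Hold mes-3(bn35)/hT2-GFP; fem-2(b245ts) at 15 °C, warm L4 hermaphrodites to 24 °C, and pick their feminized, fluorescent daughters. Give these either first-generation nonfluorescent males or heterozygous males from the cool stock. Grow the broods at 15 °C and compare fathers for each offspring genotype.

Those homozygous fathers, whose sperm lack H3K27me3, sire mostly sterile hermaphrodites even when the offspring inherit good mes-3. Heterozygous fathers sire mostly fertile ones. This large effect reportedly needs both mes-3/+ and fem-2(ts) in the mother, which is why a fertile brood from one handy female strain cannot establish dispensability or replacement.

The finding concerns mes-3, and its extension to H3K9me2 is unproven. For your gene, I'd begin with met-2/+; fem-2(ts) mothers on the same temperature schedule and check homozygous against heterozygous fathers. If the mes-3 control fails, fix the setup first. If it works and your daughters stay fertile, report no detectable paternal effect under those conditions and leave out the replacement claim.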